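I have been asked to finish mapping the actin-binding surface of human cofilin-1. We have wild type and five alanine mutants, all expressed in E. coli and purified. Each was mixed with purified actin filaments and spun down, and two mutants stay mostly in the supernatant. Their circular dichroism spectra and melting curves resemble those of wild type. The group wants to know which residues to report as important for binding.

The usual reading equates lost binding with a lost contact, which can mislead in cells because a substitution may raise inhibitory phosphorylation elsewhere. Cofilin has such a site at S3. In a cellular assay, I would measure its phosphorylation and test each mutant with and without S3A.

These proteins came from bacteria, though, and the binding mixture contains no kinase. S3 is unphosphorylated throughout, so double mutants would add nothing. I will compare the pelleted fractions with wild type as usual. Since folding looks normal, I will report both residues as important for binding and as plausible contacts.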